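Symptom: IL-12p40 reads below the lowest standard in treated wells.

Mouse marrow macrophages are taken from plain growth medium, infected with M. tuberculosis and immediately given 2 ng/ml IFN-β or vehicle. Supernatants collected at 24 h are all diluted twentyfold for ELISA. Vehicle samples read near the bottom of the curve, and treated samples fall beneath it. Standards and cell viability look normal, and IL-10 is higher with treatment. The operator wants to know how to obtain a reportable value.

Likely cause: IFN-β has suppressed IL-12p40 as expected, and the dilution has taken it out of range.

Check: Low p40 would be surprising in cells exposed to IFN-β for 8–12 h before infection, since that schedule can enhance p40 and TNF-α despite increased IL-10. Here the cytokine went in directly after the bacteria, leaving no pretreatment period. A fall to around a third of the control value is normal, and the culture protocol can stay as it is.

Remedy:

1. Reassay retained supernatants at lower dilutions, such as twofold and fivefold, with treated and vehicle samples on the same plate.
2. Use only readings within the standard curve, and multiply each by its dilution factor. Check that the corrected values agree between dilutions.
3. Divide the treated concentration by the matched infected vehicle concentration, and summarize that ratio across independent experiments.
4. If a sample is still out of range, report it as below the quantification limit. Do not enter zero.

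Describe the result as suppression of IL-12p40 by IFN-β added at infection.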